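Transfect a dish with three plasmids, see one marker light up, and you might call every glowing cell fully equipped. Many actually fail to express the full set, for reasons nobody knows, so output per equipped cell is underestimated. Generally, providing something to a population doesn't establish that it works in each member.

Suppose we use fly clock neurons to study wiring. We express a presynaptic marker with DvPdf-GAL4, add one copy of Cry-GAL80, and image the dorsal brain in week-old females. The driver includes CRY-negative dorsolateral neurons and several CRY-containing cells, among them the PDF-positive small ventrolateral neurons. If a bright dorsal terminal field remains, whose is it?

We are tempted to name a source by elimination, which works only if every competing source is gone. Otherwise the survivors' signal gets someone else's name. Native CRY is our single glowing marker, and effective repression is the thing it supposedly guarantees. The mechanisms needn't match for the error to recur: we would draw CRY-negative outputs where PDF neurons terminate.

GAL80 subtraction can be narrower than the native protein's distribution. This combination removes the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, but the PDF cells keep expressing, dorsal projections included. So leave the terminals unassigned until you co-stain for PDF and compare siblings lacking GAL80. To isolate the CRY-negative cells' fibres, add Pdf-GAL80 and image again.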